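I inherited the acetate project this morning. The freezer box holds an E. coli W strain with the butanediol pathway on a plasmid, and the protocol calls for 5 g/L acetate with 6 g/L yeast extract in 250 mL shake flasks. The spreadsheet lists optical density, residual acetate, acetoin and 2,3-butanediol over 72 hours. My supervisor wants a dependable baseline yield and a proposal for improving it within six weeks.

My first instinct is to add flasks without acetate and subtract their diols. That is right, but what will I do if they match the full cultures? With so much extract, they easily could. I would have healthy cells, an honest yield near zero and nothing to optimize. Most of my effort should go into replacing the medium.

I will prepare a well-buffered mineral base with trace metals and the same acetate concentration. To get growth going, I will add 1.15 g/L monosodium aspartate monohydrate, equivalent to 0.88 g/L aspartate, at inoculation only. Asparagine would do, but the glutamate on our shelf is a poor stand-in. My vitamin mix must deliver, in mg/L, biotin 0.075, folate 0.05, nicotinic acid 7.5, pantothenate 6.8, pyridoxine 1.75, riboflavin 0.53 and thiamine 4.5.

I should also request a host deleted for ldhA and adhE today. It is tempting to dismiss fermentation genes in shaken flasks, yet losing them can improve diol output there too. Both hosts will go in washed, at OD600 0.5 and 30°C.

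For each, I will set up 0, 0.44, 0.88 and 1.76 g/L aspartate, with and without acetate, in triplicate. The half dose may barely grow, although some strains need none. Nobody knows how aspartate helps, so I cannot predict mine. I will settle on the lowest level that retains full net production.

My baseline will be the difference in acetoin plus butanediol between paired flasks, divided by the acetate taken up. I should plan for only about 0.25 g/L net and 0.05 g/g, and choose HPLC standards accordingly.

Before presenting it, I want to see the top dose lift the background without lifting the difference, and diols still climbing after aspartate has gone. Without labeled acetate, I will describe the carbon's origin as inferred.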